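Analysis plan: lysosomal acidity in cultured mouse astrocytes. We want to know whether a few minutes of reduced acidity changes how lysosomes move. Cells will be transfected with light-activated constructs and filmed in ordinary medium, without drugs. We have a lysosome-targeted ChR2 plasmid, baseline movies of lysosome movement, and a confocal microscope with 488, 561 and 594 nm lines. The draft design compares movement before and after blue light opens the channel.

We will replace ChR2 with the lysosome-targeted chloride pump NpHR3.0. Although ChR2 conducts protons, it acidifies HEK293T lysosomes while V-ATPase is working and alkalinises them only when that pump is blocked. Our drug-free design could therefore deliver the opposite of the intended treatment.

Astrocytes will coexpress mCherry-tagged lysosomal NpHR3.0 and lysosomal pHluorin. We will stimulate at 594 nm and image with dim 488 nm light. The pH readout will be F/F0, the background-subtracted fluorescence divided by its prestimulation value. We will choose the lowest power that gives a clear response while identically illuminated cells carrying only the tag and reporter stay flat.

Movement will be analysed only after pHluorin brightening, expected over one to three minutes, confirms alkalinisation. This check is essential because the expected directions rest on one cell line. An unexpected direction will prompt a repeat with bafilomycin A1, where reversal would implicate V-ATPase.

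We will report relative fluorescence unless we calibrate, and acknowledge that accompanying chloride and voltage changes could also affect movement.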